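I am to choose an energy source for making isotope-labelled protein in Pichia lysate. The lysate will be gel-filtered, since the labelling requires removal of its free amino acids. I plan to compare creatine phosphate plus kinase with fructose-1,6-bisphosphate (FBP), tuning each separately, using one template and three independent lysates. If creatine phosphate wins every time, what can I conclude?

The obvious worry is a fluky batch, but agreement across three lysates would answer that.

Less obviously, two unlike candidates share one preparation, which can handicap whichever is further from its preferred conditions. FBP needs the lysate's glycolysis, and desalting probably strips out small molecules that the pathway uses. In crude Pichia lysate the order can reverse, with FBP yielding roughly double, and adding back NAD and phosphate seems no substitute. Ordinarily I would remake the lysate before rejecting it.

But that handicap only misleads if I could work under the other conditions. Crude lysate would dilute my label with unlabelled amino acids, so desalted lysate is the right test. I could conclude that creatine phosphate is better for this job, and I'll run the comparison as planned.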